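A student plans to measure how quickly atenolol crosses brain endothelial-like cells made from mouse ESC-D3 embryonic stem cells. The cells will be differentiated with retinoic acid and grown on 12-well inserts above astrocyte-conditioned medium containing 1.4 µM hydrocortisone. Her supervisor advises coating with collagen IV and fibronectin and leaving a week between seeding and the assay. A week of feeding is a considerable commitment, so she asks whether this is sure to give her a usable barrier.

Yes, with this line and protocol, the routine gives a tight barrier, although each insert must still be checked. Transendothelial electrical resistance (TEER) is below half its final value on day 3 and levels off at roughly 400 Ω·cm² around day 7. Without the wait, as on the 48-hour schedule of many human induced pluripotent stem cell (iPSC) models, she would be testing an unfinished layer and might discard a good batch. Why tightening takes so long is unknown.

The procedure has six steps.

1. Include 10 µM all-trans retinoic acid during endothelial differentiation and on the inserts. Without it, TEER reaches only about 100 Ω·cm².
2. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, including one insert that will stay free of cells. This gives about twice the resistance of laminin-511, though only a little more than laminin-211.
3. Seed 1 × 10⁶ cells/cm², with the conditioned medium and hydrocortisone below. Using 7.5 × 10⁵ saves cells at some cost in resistance.
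4. Change the medium daily, and keep batches that read low in the first few days.
5. Follow TEER by subtracting the resistance of the coated blank from each reading and multiplying by the membrane area.
6. Run the transport assay on the plateau, on day 7 or 8 within a working window of days 5–10. Use inserts reading at least 300 Ω·cm².

Fluorescein permeability under this routine is low, around 2 × 10⁻⁵ cm/min. The routine has not been set against 48-hour transport assays, sparser feeding or other cutoffs, so the size of any gain for atenolol cannot be quoted.

If TEER levels off below 300 Ω·cm², she should check the retinoic acid, coating and seeding instead of waiting longer. Otherwise, she should follow her supervisor's advice and book the atenolol assay for day 7.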